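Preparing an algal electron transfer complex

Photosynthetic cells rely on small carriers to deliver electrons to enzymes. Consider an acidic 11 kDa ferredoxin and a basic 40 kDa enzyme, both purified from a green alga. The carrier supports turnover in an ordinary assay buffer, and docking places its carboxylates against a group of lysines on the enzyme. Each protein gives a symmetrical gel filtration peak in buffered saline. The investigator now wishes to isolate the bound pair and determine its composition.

The decisive choice is to start at about 5 mM NaCl. Turnover needs only brief encounters, whereas isolation requires association to persist through dilution and separation. Because salt screens charged surfaces, a functional pair may largely separate even at 10 mM. A conventional low-salt buffer containing 50 mM can therefore miss it entirely.

First, dialyze both proteins against 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column with the same solution. Avoid undialyzed additions, as just 3% by volume of a 150 mM stock almost doubles the salt.

Second, account for the buffer itself. Ionic strength is I = ½Σcz², summed over ions of concentration c and charge z. This HEPES supplies around 7 mM, but phosphate at the same concentration would supply more than 40 mM.

Third, mix two moles of ferredoxin per mole of enzyme and hold on ice for five minutes. Examine the sample for precipitation before loading. If either protein needs salt to remain soluble, choose another technique.

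Fourth, analyze the fractions by SDS-PAGE alongside those of each protein run alone in this buffer. Binding should carry ferredoxin into earlier fractions together with the enzyme. Free basic enzyme may adsorb to the matrix, a price worth paying to preserve the complex. Its peak can thus vanish without any binding. Release it with a high-salt wash and re-equilibrate thoroughly.

Fifth, map stability at 5, 10, 20, 50 and 150 mM NaCl. The starting value has not been widely tested, and this pair may tolerate more.

Finally, check the result away from the resin, because dilute buffers encourage nonspecific association. Begin native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and derive the composition from the masses. Thermophoresis in running buffer containing 0.05% Tween 20 can show whether neutralizing the predicted lysines weakens binding. None of these measurements establishes that a stable complex exists in the alga.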